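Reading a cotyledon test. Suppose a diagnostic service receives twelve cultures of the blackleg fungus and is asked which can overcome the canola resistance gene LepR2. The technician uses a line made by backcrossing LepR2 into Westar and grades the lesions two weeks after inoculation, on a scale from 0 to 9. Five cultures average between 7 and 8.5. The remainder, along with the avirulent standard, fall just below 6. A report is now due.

A lesion reflects the fungus, the resistance gene and the rest of the plant's genome. In some backgrounds the gene acts so feebly that an avirulent culture gains several points and appears virulent. Cultures are affected unequally, so a well-behaved standard cannot vouch for its neighbours. The five high scorers must therefore be reported as undetermined.

To resolve them, change the host. Obtain authenticated seed homozygous for LepR2 alone in a strongly expressing background, such as Topas. Establish its cutoffs with several avirulent standards, which should grade about 2–5, and a virulent standard, which should pass 8. Inoculate each culture onto both this line and its gene-free parent, repeating any test in which the parent fails to pass about 8 within two weeks. Examine some 32 lesions across eight seedlings at 10 and 14 days, watching for mixed responses or restriction that gives way.

Disease approaching the parent's establishes virulence, whereas clear restriction indicates avirulence. The numerical ranges have limited support, so local standards take precedence.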